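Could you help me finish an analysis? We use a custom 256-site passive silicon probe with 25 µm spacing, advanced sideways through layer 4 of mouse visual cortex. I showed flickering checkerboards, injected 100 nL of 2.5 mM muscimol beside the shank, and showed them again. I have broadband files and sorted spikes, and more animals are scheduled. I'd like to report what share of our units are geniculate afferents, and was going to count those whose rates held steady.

That count would miss most of your afferents and could suggest you have none. Thalamic axons can lose around four fifths of their spikes under cortical muscimol. What distinguishes them is that they go on firing while the cells around them have all but stopped.

1. Reopen your rejected clusters. Afferent spikes are about half the size of somatic ones, and low amplitude, extra peaks, broad spread or a multiunit tag is insufficient reason for removal.

2. Filter the broadband files to the spike band and average up to 50,000 events per cluster on all 256 sites, correcting any sampling delays between channels. Plot several milliseconds, saturating the scale near 5 µV. You want a quick spike followed by a second peak longer than 1 ms. The benchmark of more than 10 Neuropixels 1.0 channels translates to over roughly 100 µm on your probe. A narrow spike is not enough.

3. Keep only stretches where local cells went almost silent, and drop clusters whose shape changed.

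4. Divide each unit's post-injection rate by its baseline. Think of roughly 0.2 for afferents and 0.02 for local cells, with wide scatter. Give most weight to how the ratio and remaining rate compare with neighbors in that session. There is no validated threshold, and it is unclear how fast-spiking interneurons compare.

5. In the coming animals, follow muscimol with 100 nL of 100 µM tetrodotoxin in the lateral geniculate nucleus. True afferents should then stop.

6. Count units with both the late peak and persisting spikes as putative, and those also abolished from the thalamus as confirmed. List contradictory cases as unresolved. Clustering near layer 4 and low trial-to-trial variability add support.

Laboratories have not all seen this pattern, so use your confirmed units to test it on your probe before quoting a share.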